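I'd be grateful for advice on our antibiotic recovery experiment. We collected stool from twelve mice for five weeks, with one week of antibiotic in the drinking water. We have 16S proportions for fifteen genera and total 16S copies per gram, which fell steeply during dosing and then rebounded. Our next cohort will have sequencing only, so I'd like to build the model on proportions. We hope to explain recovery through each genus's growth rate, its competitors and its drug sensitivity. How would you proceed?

First, divide every total by the mean across all samples and find the variance of this scaled load, N. That number tells you which conclusions proportions can support. If it is far below 1, expect reasonable agreement with absolute abundances. If your crash and rebound put it near 1 or higher, leave relative growth rates out of your explanation.

The reason is that a log-ratio Lotka-Volterra fit fixes N at 1 in this equation:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u

Here p denotes proportions, D a reference genus and u dosing. Despite where N sits, the interactions A tend to hold up fairly well. Drug effects B are the most robust, whereas growth rates g may show no agreement with their absolute counterparts.

Use this cohort to test that while you have totals.

1. Convert p to (p + 0.001)/1.015 for your fifteen genera. Smaller offsets can unsettle forecasts. Calculate abundances as x = Np.
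2. For D, select a genus found in every sample, choosing the one whose Δlog p/Δt has the least variance.
3. Model log-ratio change per day from the previous p and u, and log x change per day from the previous x and u.
4. Apply ridge, with three penalties for g, A and B, cross-validated by whole mouse. Elastic net could create disagreement by discarding different terms.
5. Put the absolute coefficients on the relative scale by subtracting D's. Then calculate three correlations between fits, one per class, since pooling could hide a failure in growth.
6. Report drug effects minus that of the genus that changed least during dosing.
7. Require forecasts for excluded mice to beat an unchanged composition. Your sequencing-only cohort may be quite predictable even if growth is uninterpretable.

The evidence for this pattern is sparse and does not extend to much larger variances. Matching fits can also both be biologically wrong. Avoid reading weak relative effects as absolute benefit or harm, and do not use this model to claim that a genus was eliminated or newly colonized.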